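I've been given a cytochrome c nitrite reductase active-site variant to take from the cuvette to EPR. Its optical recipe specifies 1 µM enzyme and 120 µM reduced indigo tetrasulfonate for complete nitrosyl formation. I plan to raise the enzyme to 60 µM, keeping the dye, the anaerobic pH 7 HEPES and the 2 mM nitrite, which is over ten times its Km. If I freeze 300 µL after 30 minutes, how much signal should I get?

Weak nitrite binding is the obvious concern with a mutant, but at over ten times Km I can dismiss it. What changes on scaling up is a ratio: a consumable that was in vast excess becomes nearly stoichiometric. Abundance can make an unstable complex look stable, because every molecule that dissociates is restored. Take the abundance away and the hidden loss shows.

I'm going from 120 equivalents of dye to two. If this variant lets NO go, as such variants can, turnover will deplete the dye and the nitrosyl will decay about as quickly as it forms. I'd expect a third to a half of the full signal, and might wrongly decide that the optical assignment was mistaken. Time matters too, since a variant's main phase can be only half finished at 30 minutes. Slow loss of the proximal ligand is probably what drags the unfavourable reduction along.

To get near 60 µM spins, I need plenty of free NO after the reduction, so that the equilibrium favours the bound form without spending more electrons. I'll dissolve DEANO at 20 mM in anaerobic dilute NaOH, keeping the pH at 11 or above. At 30 minutes I'll freeze a matched tube, add 30 µL of stock to my 300 µL for about 1.8 mM, and leave it capped another hour before freezing anaerobically. I'll integrate both against Cu-EDTA near 100 K without saturation. After correcting for dilution, the treated tube should have two to three times the signal, or about one spin per active site.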